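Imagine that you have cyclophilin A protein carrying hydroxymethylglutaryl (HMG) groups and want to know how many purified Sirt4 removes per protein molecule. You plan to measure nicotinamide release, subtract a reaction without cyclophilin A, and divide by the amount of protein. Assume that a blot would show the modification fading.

**1. Would the blot justify this calculation?**

No. Sirt4 does deacylate this protein, but detecting removal does not establish one removal per nicotinamide.

**2. Why question that ratio?**

With HMG-CPS1 peptide, Sirt4 releases two to three nicotinamides per deacylation measured by mass spectrometry, despite blank subtraction. Acetyl-CPS1 gives matching readouts. For whole proteins, the ratio remains open.

**3. Where should you start?**

Quantify modified and deacylated sites by LC-MS against standards, alongside nicotinamide release, with acetyl-CPS1 as a control in both assays. Report groups removed from the direct measurement.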